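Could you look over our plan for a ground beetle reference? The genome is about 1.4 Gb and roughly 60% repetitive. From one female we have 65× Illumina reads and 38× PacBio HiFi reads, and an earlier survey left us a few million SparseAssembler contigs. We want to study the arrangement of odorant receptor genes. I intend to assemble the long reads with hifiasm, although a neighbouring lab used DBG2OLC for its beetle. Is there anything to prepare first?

Go ahead with hifiasm. Short-read contigs need special preparation when long reads are so sparse and noisy that you rely on DBG2OLC to overlap them through shared contigs. In a repetitive genome, collapsed repeats then tie unrelated reads together, so one keeps only reasonably long contigs at single-copy depth. Your 38× HiFi reads are deep and accurate enough to be overlapped directly. The survey contigs never enter that process and cannot mislead it.

1. Check the HiFi read lengths and remove reads containing leftover adapter.

2. Run hifiasm with its default settings, and compare the size of the primary assembly with your 1.4 Gb estimate.

3. Examine BUSCO completeness and duplication. Purge retained haplotypes if duplication and read depth point to them, and screen for symbionts and other contaminants.

4. Use k-mers from the Illumina reads to assess base accuracy and completeness.

5. Map the HiFi reads back and confirm that coverage is even across the receptor clusters before you interpret gene order or copy number.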